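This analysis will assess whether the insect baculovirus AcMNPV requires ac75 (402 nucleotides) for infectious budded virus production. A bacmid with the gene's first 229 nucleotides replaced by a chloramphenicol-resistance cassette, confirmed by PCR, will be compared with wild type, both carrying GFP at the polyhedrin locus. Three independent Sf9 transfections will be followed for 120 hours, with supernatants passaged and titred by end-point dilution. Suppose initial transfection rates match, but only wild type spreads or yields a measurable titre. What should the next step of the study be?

Timing is unlikely to explain the difference. Budding begins within roughly a day, so 120 hours allows several rounds of spread. Wild type should reach roughly 10^7 to 10^8 infectious units per ml, against a detection limit of around 10 to 100. Even a thousandfold reduction should be measurable, and passage gives rare infectious particles another chance to appear.

The remaining question is whether losing ac75 caused the defect. A cassette of roughly a kilobase replaces 229 nucleotides in a compact genome with overlapping transcripts, so it could disturb neighbours, including the essential ac76. The bacmid could also carry an unrelated mutation that PCR would miss and all three transfections would share. Either would have to abolish an essential function, which is less likely than a true ac75 requirement, particularly with the last 173 nucleotides retained, but is directly testable.

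Next, make a repair bacmid by inserting ac75 under its own promoter, with GFP, at the polyhedrin locus of the same knockout. Compare it with the knockout and wild type. I expect near-normal spread and titres, which would establish that ac75 is required for infectious budded virus production. If repair fails, check ac75 expression, neighbouring transcripts and the bacmid sequence before pursuing a mechanism.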